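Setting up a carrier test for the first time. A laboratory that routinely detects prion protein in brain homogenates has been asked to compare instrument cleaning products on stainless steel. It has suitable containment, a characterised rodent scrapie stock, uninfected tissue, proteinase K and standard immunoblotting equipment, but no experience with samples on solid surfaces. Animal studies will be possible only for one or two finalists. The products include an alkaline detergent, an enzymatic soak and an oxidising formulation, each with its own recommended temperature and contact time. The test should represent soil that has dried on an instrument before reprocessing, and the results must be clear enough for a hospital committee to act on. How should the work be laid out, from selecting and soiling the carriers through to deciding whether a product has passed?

I'd screen by immunoblot, rank the survivors with a seeding assay, and reserve animals for the best one or two. Agree the pass criteria with the committee first, because blots cover only about two to three logs and cannot establish loss of infectivity.

Use 316L coupons of one finish for easy soiling, and wires for the implantation bioassay. Beads help if you need more signal. Degrease, rinse and autoclave them, apply about 10 to 20 µL of 10% homogenate per coupon (immerse wires), and dry overnight.

Pilot the recovery before testing products. Digest on the carrier, starting around 25 to 50 µg/mL PK for 30 to 60 minutes at 37°C. Stop with PMSF, add SDS sample buffer directly to the digest to retain released PrP, and heat at 95°C for 10 minutes, treating the extract as infectious. Choose the lowest dose that clears uninfected carriers, which must show a clear band without PK. Steel-bound PrP may resist PK without the usual 6 to 8 kDa downshift, so requiring a shift could pass a contaminated carrier. Count signal at any size, including near the wells. The pattern may vary with strain, surface and digestion, so establish yours in the pilot, beside liquid infected homogenate, which should still shift.

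Test each product at its recommended concentration, temperature and time, using about six carriers in each of three independent, blind-scored runs. Include untreated carriers, water controls matched for time and temperature, uninfected soil, a liquid digest control, and a reference treatment such as 1 M NaOH for an hour. Neutralise and rinse identically, and spike extracts of product-treated clean carriers to check for interference. Run samples with and without PK, beside a dilution series that sets the detection limit.

A sensible screening pass is no detectable PrP on any replicate, with valid controls and at least a hundredfold demonstrated range. Oxidisers can damage epitopes or fix protein to steel, so use two antibodies and confirm blanks by RT-QuIC directly on wires, outsourcing if necessary. Testing the used wash liquid helps separate removal from destruction.

For finalists, compare treated wires against wires coated with serial dilutions in the bioassay, following animals well beyond the normal incubation period. Report each product's log reduction against the agreed target, with its exact conditions and instrument compatibility, noting that human prions can be harder to inactivate than rodent scrapie.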